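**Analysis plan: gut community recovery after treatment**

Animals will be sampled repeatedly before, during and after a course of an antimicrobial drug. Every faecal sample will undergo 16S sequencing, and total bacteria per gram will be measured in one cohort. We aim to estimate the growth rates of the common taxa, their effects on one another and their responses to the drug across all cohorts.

Sequencing yields proportions whatever the community's size, so treatment-driven collapses will be hidden from our log-ratio Lotka-Volterra fit. We will divide the measured totals by their grand mean. If their variance is around 1 or greater, we will withhold conclusions about growth, which can disagree completely with absolute estimates even though load enters only through interactions. Drug effects, usually the most robust, will be primary, and interactions secondary. Because support is sparse and much higher variances are untested, we will compare relative and reference-subtracted absolute coefficients for each class in the quantified cohort.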